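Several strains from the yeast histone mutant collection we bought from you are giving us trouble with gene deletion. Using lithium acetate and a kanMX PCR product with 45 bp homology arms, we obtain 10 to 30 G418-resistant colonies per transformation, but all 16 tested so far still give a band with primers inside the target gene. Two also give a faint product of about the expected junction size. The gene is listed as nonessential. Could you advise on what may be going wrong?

Most likely the cassette is integrating elsewhere, which is common with 45 bp arms. Your two junction positives may be real deletions, either mixed with untransformed cells or in a strain that has become diploid and keeps a second copy, so start with those.

Restreak both on 200 µg/mL G418. Test several single colonies for both junctions, the internal product and the whole locus using outside primers, alongside parent and water controls.

1. If you get only the wild type locus, the cassette went elsewhere. Use 300 to 500 bp arms, most easily amplified from the corresponding deletion collection strain. If your strains carry natMX or hphMX, check that resistance too, because kanMX readily replaces these through their shared promoter and terminator. Selecting on both drugs removes those swaps.
2. If the internal band disappears and both junctions amplify, the colony was mixed and you now have your deletion.
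3. If purified colonies retain both alleles, suspect a diploid or an extra chromosome. Histone library strains can become diploid yet keep their markers and still mate, so check the parent's DNA content by flow cytometry beside known haploids and diploids. If it is diploid, check another parental isolate or rebuild the histone allele in a fresh haploid.
4. If the water gives a band, replace your PCR reagents.

Transform the collection's wild type histone strain in parallel, since a nonessential gene can become essential in a histone mutant. If only the wild type yields deletions, test for synthetic lethality by tetrad dissection, or delete with the gene supplied on a plasmid and test for plasmid loss. Confirm that the mutant is haploid first, since dead spores from a triploid can be mistaken for synthetic lethality.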